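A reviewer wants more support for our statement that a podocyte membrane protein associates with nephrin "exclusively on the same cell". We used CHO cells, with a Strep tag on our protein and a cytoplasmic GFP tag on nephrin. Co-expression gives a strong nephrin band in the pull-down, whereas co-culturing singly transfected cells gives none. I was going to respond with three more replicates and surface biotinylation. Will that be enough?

Neither addition tests whether your protein needs nephrin alongside it to grip nephrin opposite. That is plausible, because podocytes make both and nephrin self-associates.

Give the Strep-tagged cells V5-tagged nephrin too, then plate them with the nephrin-GFP cells. Probe the pull-down for GFP, the only label unique to the opposing cell, and normalise to recovered bait. Include bait-free, empty-vector-neighbour and mixed-after-lysis controls. GFP above these, with the bait-free lane clean, would overturn "exclusively", although nephrin might simply be bridging. Otherwise, write that association between cells was undetected under your conditions.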